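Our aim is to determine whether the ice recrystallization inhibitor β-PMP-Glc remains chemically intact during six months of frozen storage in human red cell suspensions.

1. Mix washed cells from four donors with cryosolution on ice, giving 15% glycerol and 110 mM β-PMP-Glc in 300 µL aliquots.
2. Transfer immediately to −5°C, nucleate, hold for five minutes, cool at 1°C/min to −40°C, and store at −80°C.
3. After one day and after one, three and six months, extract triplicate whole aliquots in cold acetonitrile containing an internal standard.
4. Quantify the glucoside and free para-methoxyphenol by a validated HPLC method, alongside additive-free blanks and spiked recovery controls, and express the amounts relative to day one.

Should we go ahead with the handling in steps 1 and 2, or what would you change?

The step that catches my eye is the immediate transfer from ice to −5°C, which leaves little time for glycerol or the glucoside to enter the cells. If the endpoint were cell recovery or control of intracellular ice, I would want to think about equilibration. Here, though, the endpoint is chemical integrity, and whole aliquots are extracted. The compound is counted whether it sits inside a cell, outside it or in a haemolysate.

Could a longer incubation still make this a better test by exposing more glucoside to cellular enzymes? It might increase uptake, but it would also allow more reaction before freezing, which is outside the period of interest. I expect an aryl glucoside to hydrolyse very slowly in the cold near neutral pH, and any enzyme activity to be negligible at −80°C. Extra contact time therefore offers little. The five-minute hold only needs to establish ice in 300 µL, so I see no reason to extend that either.

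I also wonder whether −5°C is cold enough for seeding, since 15% glycerol, salts and the additive bring the freezing point close to that temperature. Little ice may form during the hold, and some tubes could freeze later on the ramp. That could alter cell survival, but they should reach much the same freeze-concentrated state for the months of storage.

At 110 mM, the glucoside might partly precipitate as ice concentrates the solution. That would mislead me if only supernatant were sampled, but extracting the entire aliquot should recover it. The spiked controls address losses to the protein pellet, and measuring free para-methoxyphenol helps distinguish cleavage from poor recovery. Using day one as the reference leaves out any loss during freezing itself, but it suits a question about storage, and appreciable early hydrolysis should still show up as phenol in those first samples.

I am fairly confident that this handling will answer the stability question, and I would go ahead with steps 1 and 2 as written.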